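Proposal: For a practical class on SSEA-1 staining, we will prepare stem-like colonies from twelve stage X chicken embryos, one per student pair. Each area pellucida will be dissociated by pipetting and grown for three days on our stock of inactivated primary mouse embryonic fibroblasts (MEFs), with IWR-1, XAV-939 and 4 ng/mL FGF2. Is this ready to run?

Review: One living ingredient has been taken from stock as though any cell of its kind would serve. Yet a layer that sustains one animal's cells may fail another's, even with all the right additives. That applies to these MEFs. For unknown reasons, most chicken blastoderm cells differentiate on them in this medium, and combining the inhibitors does not prevent it. Only one or two pairs would be likely to have colonies to stain.

Please substitute the STO fibroblast line, on which most embryos yield colonies. Inactivate it with 10 µg/mL mitomycin C for two hours, wash, and plate on 0.1% gelatin the day before seeding. Keep both inhibitors and the FGF2 dose. The evidence comes from one breed, so rehearse with spare eggs. These cultures last only several passages, so derive them afresh for each class.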